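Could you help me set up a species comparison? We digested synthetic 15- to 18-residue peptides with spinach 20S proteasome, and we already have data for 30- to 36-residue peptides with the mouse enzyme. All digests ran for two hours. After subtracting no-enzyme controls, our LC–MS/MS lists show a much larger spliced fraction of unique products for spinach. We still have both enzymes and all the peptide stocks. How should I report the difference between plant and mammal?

Length alone could explain your gap, so run both enzymes on the same long peptides. Short substrates favor products retaining an original end, and roughly half of those are spliced, versus perhaps an eighth of the rest. Check those provisional figures by calculating spliced fractions separately for products with and without the substrate's first or last residue, then compare species within each class.

Before counting, search the undigested stocks for synthesis errors and discard products sharing their junctions. Digested impurities imitate splicing and escape no-enzyme controls. Confirm important products using independently synthesized substrate.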